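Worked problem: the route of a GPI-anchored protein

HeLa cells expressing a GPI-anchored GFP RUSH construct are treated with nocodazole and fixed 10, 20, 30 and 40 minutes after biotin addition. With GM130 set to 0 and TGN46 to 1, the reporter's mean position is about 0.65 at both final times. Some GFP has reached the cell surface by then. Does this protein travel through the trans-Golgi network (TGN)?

These data show cis-to-trans progression, with TGN passage likely but untested. A stack holding 35% of its cargo at the cis face and 65% in the TGN gives 0.35 × 0 + 0.65 × 1 = 0.65 with nothing in between. Such mixtures probably persist because biotin release is effectively irreversible and the ER keeps supplying cargo.

Above all, the series ends too soon. Continue to 60 minutes or beyond, until the ER has drained while Golgi signal remains. Cycloheximide limits new synthesis but does not remove the existing pool. Check whether GFP overtakes galactosyltransferase and reaches TGN46.

Next, examine the 30-minute point by immunogold electron microscopy. Score more than 15 GM130-oriented stacks, treating the tubulovesicular region beyond the last cisterna as TGN. Peaks at both ends would expose the misleading mean.

Finally, blot cells and medium for a soluble companion reporter with a furin site. Largely intact cellular protein and fully cleaved secreted protein support TGN transit, though only for that reporter and not decisively.

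Findings differ between laboratories, so confirm that all three tests agree in your cells before assigning the route.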